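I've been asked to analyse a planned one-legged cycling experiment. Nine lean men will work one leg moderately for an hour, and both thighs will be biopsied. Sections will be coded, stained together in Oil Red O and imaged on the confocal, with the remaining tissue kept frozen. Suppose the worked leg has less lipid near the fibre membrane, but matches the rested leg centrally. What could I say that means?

The interesting half of that result would be an absence: nothing happening in the middle. An absence is informative only if the method could have registered a change in that spot. Where detection varies with position, a uniform event comes out looking local. Does the control leg protect me? No, because it deals with differences between men, and both legs are viewed through the same dye.

This dye finds roughly half as many droplets as BODIPY 493/503, or fewer, and assigns more of the lipid to the edge. Probably its background swallows droplets, and it may pick up membrane lipids too. So the central stores could shrink in the worked leg without my seeing it, and I would wrongly write that they had been spared.

I can't read an edge-only loss with Oil Red O as biology, because BODIPY can show the centre losing about as much. I'll request fresh sections from the frozen remainder, mount both legs on one slide, fix them, label fibre type and laminin, and give them 20 minutes of BODIPY in the dark. Then I'll compare legs using both 2 and 5 µm bands, testing the region-by-leg interaction. Until that's done, my report will describe staining only, and say that central loss remains possible.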